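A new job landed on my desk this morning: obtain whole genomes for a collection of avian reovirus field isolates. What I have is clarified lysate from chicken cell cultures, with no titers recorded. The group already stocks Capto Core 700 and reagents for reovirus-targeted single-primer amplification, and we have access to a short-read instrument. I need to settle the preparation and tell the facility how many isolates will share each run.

The usual route is resin, amplification and pooling as though the product were mostly virus, but that can overstate yield tenfold or more. Host RNA too big for the resin's pores remains, and the amplification copies it as well. I should expect only 1–5% viral reads that way. Testing a culture-adapted strain could falsely reassure me.

I will therefore make rRNA removal a fixed part of the preparation, as it generally turns virus into the majority. After two resin passes and extraction, I will anneal DNA probes for chicken 18S, 28S and mitochondrial RNAs, digest with RNase H, follow with DNase I and bead-purify. Reverse transcription and amplification come afterward.

My raw read requirement per isolate is 200 × 23,500 divided by the product of usable length, pass fraction and viral fraction. I will enter 10% for these unknown isolates, divide run output by the answer and leave some slack. The supporting evidence is narrow, so I will first map a small pilot to host and virus. An isolate counts as finished only when all ten segments are well covered.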